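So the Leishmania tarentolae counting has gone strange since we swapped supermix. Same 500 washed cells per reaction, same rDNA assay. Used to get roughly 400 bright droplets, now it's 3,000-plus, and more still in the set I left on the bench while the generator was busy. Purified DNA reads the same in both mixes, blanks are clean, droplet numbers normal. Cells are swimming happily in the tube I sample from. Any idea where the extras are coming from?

Most likely the new supermix is lysing the cells before droplets form. Each cell carries many rDNA copies, which count as one positive while packaged together, but can occupy several droplets once released and fragmented. The rise on the bench fits this well, and purified DNA would be unaffected. The swimming cells only show that they are healthy before meeting the mix, whose surfactants or pH may differ from the old one's.

You can check in one run:

- Hold cells in each mix for 0, 5, 15 and 30 minutes before generating droplets. Counts that climb in the new mix while staying near 400 in the old would confirm it.
- Watch a denser suspension in each mix under phase contrast. Look for ghosts and disappearing cells, since loss of movement alone doesn't prove lysis.
- Run cell-free supernatant from your washed suspension. It should be nearly blank, and if it isn't, add a gentle wash at about 1,000 g for five to ten minutes.

The simplest fix is to return to the old supermix for cell counting. If you must use the new one, I'd try these in order:

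- Add cells last, once the generator is free, mix gently with a wide-bore tip and prepare one cartridge at a time. Omit any restriction enzyme, which could separate the repeats further. Speed only shortens the damaging exposure and may not be enough, given that your routine runs already exceed 3,000.
- Fix the cells lightly, starting with 0.5 to 1% formaldehyde for ten minutes, then quench and wash. Check recovery against a haemocytometer count, because fixation can reduce amplification.
- Lyse deliberately and measure a single-copy gene, calibrating copies per cell against a counted culture because Leishmania ploidy varies.

To avoid the early exposure altogether, partition the cells before they meet the mix, so that each cell's copies stay together even if it lyses. A standard droplet generator can't do this, so you'd need a chip that takes two additions without washout. Partly fill its wells with cells in PCR-compatible medium or buffer, add mix to reach 1x, then seal with oil. Validate it for Leishmania against a counted suspension.

For intact cells, you're back in business when 500 cells again give about 400 positives and a short wait makes no difference. Repeat the counts made since the swap, as their dependence on waiting time rules out a single correction factor.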